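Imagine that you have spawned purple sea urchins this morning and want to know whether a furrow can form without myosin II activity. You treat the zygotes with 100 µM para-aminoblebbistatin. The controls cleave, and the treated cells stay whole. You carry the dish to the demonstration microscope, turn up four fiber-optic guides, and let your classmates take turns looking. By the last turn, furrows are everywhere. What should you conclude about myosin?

You cannot conclude that myosin is dispensable, because you may have stopped inhibiting it. We call this drug photostable, but five to seven minutes of intense white light can reverse its block. Nobody has to wash anything out. The contractile proteins are already waiting at the equator, which probably explains why furrows appear so quickly, and some cells can divide completely.

So tomorrow, treat an hour before cleavage and put the dish under foil. Let your classmates watch the solvent controls. When you need a look at the treated cells, take about a quarter of a milliliter, view it quickly in dim transmitted light, and throw it away. Judge inhibition from that protected culture.

Then test the lamps deliberately. Photograph a small sample, light it fully for five to seven minutes, and count furrows and completed divisions separately. Compare with treated siblings kept dark at the same temperature. Use a thermometer, because drug inactivation is only inferred and heat may play a part. Our knowledge here is qualitative and covers just this species.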